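A pharmacologist naturally assumes that a proven dose will keep working. Yet the dose of CX-5461 that raises the stress protein p53 in well-fed cancer cells can fail without glutamine. Nobody knows why, but tenfold more can restore the response.

Microbiologists, meanwhile, seek bacteria whose products let penicillin stop a resistant strain. At the customary penicillin dose, strong producers clear a zone while weak ones may not, probably because enough resistance survives. In both fields, a difference of degree passes for an inability.

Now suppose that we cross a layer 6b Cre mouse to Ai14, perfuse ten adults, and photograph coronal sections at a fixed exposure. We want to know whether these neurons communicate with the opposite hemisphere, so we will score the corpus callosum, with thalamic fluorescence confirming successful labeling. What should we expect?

Again, the strongest responder is certifying the test, leaving weaker ones free to disappear. The thalamic pathway is our well-fed cell or strong producer. The callosum may well look empty in all ten mice despite containing crossing axons, probably too thin or scattered for this label. We would then dismiss a real connection.

Seeing one tract does not show that you could see another. Put 200 nL of AAV2-CAG-Flex-ArchT-GFP into one hemisphere as a starting dose, so that arriving branches stand apart, and wait three to four weeks. Include large injections and several areas, check that the green cells belong to your population, and search the opposite cortex as carefully as the callosum.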